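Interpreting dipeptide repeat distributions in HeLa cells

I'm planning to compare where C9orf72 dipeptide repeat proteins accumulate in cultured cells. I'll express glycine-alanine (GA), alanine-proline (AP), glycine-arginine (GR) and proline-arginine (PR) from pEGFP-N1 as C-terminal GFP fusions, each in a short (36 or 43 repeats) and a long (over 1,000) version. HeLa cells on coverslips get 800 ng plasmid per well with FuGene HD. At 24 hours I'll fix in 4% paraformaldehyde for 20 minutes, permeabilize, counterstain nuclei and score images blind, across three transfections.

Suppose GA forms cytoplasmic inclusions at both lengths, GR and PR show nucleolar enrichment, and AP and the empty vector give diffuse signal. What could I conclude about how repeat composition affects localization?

Let's start with what differs between our constructs besides composition. They all carry GFP, but its effect needn't cancel exactly: at 27 kDa, it outweighs a short repeat of roughly 5 to 11 kDa and could alter its solubility. To explain our result, though, it would have to create inclusions with GA and nucleolar targeting with GR and PR, while doing neither alone or with AP. And GA behaves the same way in the long fusion, where GFP is under a fifth of the mass. The tag might shift how many inclusions we count, but it is unlikely to create these patterns.

Next, equal plasmid doesn't give us equal protein, and aggregation depends on concentration. That matters if we rank inclusion frequencies, so we'd compare cells of similar total fluorescence. Abundance alone hardly explains why one protein collects in the cytoplasm and another in nucleoli.

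Could fixation treat the arginine-rich proteins differently? Small cationic peptides can relocate during processing, but ours carry a readily crosslinked GFP and get 20 minutes of paraformaldehyde before permeabilization. Wholesale relocation is unlikely, and binding to nucleolar RNA and acidic proteins is what their charge predicts in living cells.

So we can conclude that repeat composition strongly influences where these fusions accumulate in HeLa cells at 24 hours. GA favours cytoplasmic inclusions at both lengths, arginine-rich GR and PR favour nucleoli, and AP stays diffuse like GFP. Toxicity and the behaviour of untagged proteins in patient neurons remain separate questions.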